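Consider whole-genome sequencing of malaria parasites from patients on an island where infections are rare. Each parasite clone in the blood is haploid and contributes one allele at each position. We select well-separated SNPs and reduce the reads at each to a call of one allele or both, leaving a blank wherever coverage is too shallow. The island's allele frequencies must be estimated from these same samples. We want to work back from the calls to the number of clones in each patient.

First bound the count: set THE REAL McCOIL's maxCOI to the highest value independent local genotyping supports, with M0 inside it. To see why, note that m unrelated clones all carry an allele of frequency p with probability p^m. Multiplying across homozygous sites should penalize large m. However, blanks contribute nothing, and p is fitted alongside m, so that protection may weaken. Under generous caps, homozygous samples with many blanks or minor alleles can receive very high estimates. The exact cause is unproven, so vary caps and starts, treating jumps in such samples as artifacts.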